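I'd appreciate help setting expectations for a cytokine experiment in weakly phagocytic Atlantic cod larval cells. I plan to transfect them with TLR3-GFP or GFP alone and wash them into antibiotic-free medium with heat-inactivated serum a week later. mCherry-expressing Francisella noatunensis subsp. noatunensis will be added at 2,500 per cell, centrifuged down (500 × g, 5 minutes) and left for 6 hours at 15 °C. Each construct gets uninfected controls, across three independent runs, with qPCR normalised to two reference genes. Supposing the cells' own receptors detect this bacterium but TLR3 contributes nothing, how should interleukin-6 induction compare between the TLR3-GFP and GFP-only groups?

My first thought is that both groups keep their native receptors and meet the same bacterial dose, so any difference would have to come from something else the construct does. Weak phagocytosis needn't prevent a response, since centrifuging 2,500 bacteria per cell gives ample contact, and 15 °C suits both host and bacterium.

Could transfection itself distort the comparison? Plasmid DNA can trigger innate signalling, but both groups receive it and have a week to settle. Overexpressed TLR3 might also signal a little on its own. To hide the bacterial response, that would have to push interleukin-6 near its ceiling, which seems unlikely, and the uninfected controls for each construct would reveal a raised baseline.

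I also wonder whether surplus TLR3 could compete with native receptors for trafficking or signalling partners. That would need to be strong and widespread to shift a whole-culture measurement, whereas a week after transient transfection probably only some cells express much of it. That same dilution could hide a real TLR3 effect, so I'd record the GFP-positive fraction, but it doesn't alter the prediction when TLR3 contributes nothing.

I'd therefore expect interleukin-6 to rise in both groups by about the same factor over their own uninfected controls, giving a ratio of inductions near one. The rise may be modest at six hours in cold-water cells. Evidence for a TLR3 contribution would be extra induction beyond that seen with GFP alone, and under your assumption there should be none.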